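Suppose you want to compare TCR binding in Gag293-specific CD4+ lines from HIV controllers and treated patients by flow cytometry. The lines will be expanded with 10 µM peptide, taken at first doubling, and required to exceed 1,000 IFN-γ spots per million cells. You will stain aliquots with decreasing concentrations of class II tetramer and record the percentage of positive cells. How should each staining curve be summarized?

The natural first choice is the half-binding concentration. But consider how the curve arises. At tetramer concentration c, the stained fraction is

S(c) = B + Σ wᵢpᵢ(c),

where B is background, wᵢ is clone i's share of the line, and pᵢ(c) is the fraction of that clone detectably stained. Abundant clones dominate the midpoint. As c falls, weak binders drop out, so even rare strong binders could dominate what remains.

The low end therefore needs its own measure. Dilute until every line reaches control-tetramer background, check that backgrounds are comparable, and find the smallest c with S(c) ≥ 2B. Controller lines reach lower values despite similar half-binding concentrations and tetramer-positive frequencies.

Increasing every wᵢ would also lower this endpoint, so compare the scaled curves, (S − B)/(Stop − B), where Stop is each line's highest signal.

Is this certain to demonstrate higher avidity? No. The endpoint does separate these groups, but whether your gap survives scaling has to be checked. If it does, report it beside half-binding. Otherwise, keep half-binding and report signal size separately.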